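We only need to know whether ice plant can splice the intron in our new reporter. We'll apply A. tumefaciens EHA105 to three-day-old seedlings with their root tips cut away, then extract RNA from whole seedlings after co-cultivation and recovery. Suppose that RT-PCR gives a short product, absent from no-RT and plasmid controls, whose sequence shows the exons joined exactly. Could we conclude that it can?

Your extract mixes organs that may express very unequally, and a wound is no guide to which ones contribute. With this strain, expression is mainly in cotyledons and the cut roots don't stain, possibly because they are less susceptible. Your transcript will probably be diluted, which would matter if you were interpreting a missing band or estimating expression per cell.

You are asking about a product that is present, though. Extra RNA from non-expressing tissue cannot create an exact splice junction, and the bacteria cannot remove this intron. Whichever organ supplied the molecule, plant cells processed it. Go ahead with whole seedlings, and on that result report that ice plant can splice the intron correctly.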